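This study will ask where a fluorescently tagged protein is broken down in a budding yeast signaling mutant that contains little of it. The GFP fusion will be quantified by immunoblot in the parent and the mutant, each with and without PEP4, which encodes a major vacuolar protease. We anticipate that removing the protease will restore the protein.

Restoration will count only as an abundance effect. Overexpressed Aly2-GFP rebounds strongly when PEP4 is deleted from budding yeast lacking the phosphatase Sit4, yet it sits in the cytoplasm, with no vacuolar buildup. Should our protein share that behavior, immunoblots would not reveal it.

We will therefore score individual cells of all four strains, marking vacuoles with 15 μM CMAC dye. Vacuolar fluorescence will prompt a blot for released GFP, near 27 kDa. We will assign degradation to the vacuole only if entry is visible and that release requires Pep4.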